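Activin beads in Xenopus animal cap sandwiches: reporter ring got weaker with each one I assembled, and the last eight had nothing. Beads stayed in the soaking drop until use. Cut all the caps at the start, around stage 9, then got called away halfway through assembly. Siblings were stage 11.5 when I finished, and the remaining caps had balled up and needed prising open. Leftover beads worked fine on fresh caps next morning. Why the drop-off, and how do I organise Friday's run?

Your caps almost certainly aged out of competence. Their mesodermal response to activin falls during early gastrulation and is largely gone by about stage 11, and cut caps keep time with their siblings. That explains the steady fade and the final blanks. Balling up probably added to it, since the poorly responsive outer layer encloses the inner cells and prising damages them. The beads worked next morning, so the activin is fine.

For Friday, I would do this:

1. Make two or three fertilisations about 90 minutes apart. Holding some embryos at 14 to 16°C spreads the stages further.
2. Load the beads as before, and have dishes, tools and coverslip fragments ready before cutting.
3. Start at stage 8 to 8.5. Cut two caps, place the bead between their inner faces and close the sandwich within a couple of minutes, before cutting the next pair.
4. Hold each sandwich in an agarose well or under a supported coverslip fragment for 20 to 30 minutes while it heals.
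5. Keep siblings alongside, and move to the next fertilisation by late stage 9. Any dorsal lip means that batch is finished.
6. Alternate treatments and controls, note assembly times, and make a standard activin sandwich first and last in each batch. Matching rings show that competence held.
7. Culture all sandwiches at one temperature and score each batch at the same sibling stage.

If caps curl faster than you can work, cut in low calcium and magnesium medium, then return them promptly to normal saline to heal. If you are called away again, close the sandwich in hand, put the intact embryos at 14°C and restage them when you return, discarding any loose caps.

Leave the delayed sandwiches out of the last run's analysis, since their rings reflect age at assembly.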